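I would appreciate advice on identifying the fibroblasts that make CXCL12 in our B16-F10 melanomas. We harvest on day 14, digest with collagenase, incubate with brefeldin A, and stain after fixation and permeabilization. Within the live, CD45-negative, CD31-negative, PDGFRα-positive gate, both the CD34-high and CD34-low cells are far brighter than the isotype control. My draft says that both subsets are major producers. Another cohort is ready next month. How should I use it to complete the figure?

Your most valuable addition is a surface-only CXCL12 stain. This chemokine attaches to receptors and heparan sulfate, and your current signal combines that bound pool with the internal one. Brefeldin A leaves attached protein where it is, while an isotype tests only for nonspecific binding. Even after collagenase, captured chemokine can account for most of a subset's brightness, and I would watch the CD34-low cells particularly.

1. Add brefeldin A to the digestion mix as well as the later incubation, aiming for about four hours overall.
2. Divide each tumor suspension. For surface signal, stain intact cells on ice, wash, then fix and permeabilize. For total signal, stain after permeabilizing. Keep the antibody, concentration and acquisition settings identical, and run a separate background control for each tube.
3. Subtract background from each subset's median. For each tumor, calculate internal signal as total minus surface, and surface fraction as surface divided by total. Compare subsets on the internal value.
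4. Because fixation affects staining, check the estimate in another tube by blocking the surface with unlabeled antibody of the same clone before the internal stain.
5. Sort both subsets for Cxcl12 qPCR, since protein inside a cell may have been taken up.
6. Examine the melanoma and endothelial cells that you currently gate out before calling anything a major source, as they can also stain.

Describe a subset as producing CXCL12 where internal protein and transcript support each other. A high surface fraction with little transcript suggests capture, though it neither rules out modest production nor tells you where the protein came from. The arithmetic is an unvalidated approximation and the supporting evidence is limited, so rely on the surface fractions in your own tumors.

For now, change the draft to say that both subsets stained positive for CXCL12 in an assay that does not distinguish synthesized from surface-bound protein.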